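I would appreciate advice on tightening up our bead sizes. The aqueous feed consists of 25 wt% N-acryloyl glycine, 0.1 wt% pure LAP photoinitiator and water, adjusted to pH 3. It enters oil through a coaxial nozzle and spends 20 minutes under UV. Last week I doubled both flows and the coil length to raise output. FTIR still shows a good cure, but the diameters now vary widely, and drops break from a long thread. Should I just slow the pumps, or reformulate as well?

Slow the pumps. Initiator loading threatens uniformity when the product carries surfactant, as TPO dispersed in Brij 58 does, because that lowers interfacial tension and promotes jetting. Your pure LAP brings no surfactant with it, so keep your recipe.

The thread indicates ordinary jetting from the faster flows. Step both rates back toward their old values until drops detach steadily at the nozzle. Keep illuminated volume divided by total flow near 20 minutes. Then measure about 100 beads in oil, aiming for a coefficient of variation below 10%, and recheck conversion.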